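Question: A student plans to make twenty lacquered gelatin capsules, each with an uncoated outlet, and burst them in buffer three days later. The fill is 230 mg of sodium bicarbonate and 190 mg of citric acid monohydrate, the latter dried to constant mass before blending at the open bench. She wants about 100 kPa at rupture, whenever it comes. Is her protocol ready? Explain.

Model answer: Too small a charge is not the problem, because this one can yield tens of millilitres of gas in a space of about one. What matters is that two processes run at once: the load rises while the wetted closure probably loses strength. Rupture comes where the two meet, so a slower rise gives a later and weaker burst.

Drying to constant mass strips out water that helps the powders react inside a nearly waterproof shell. The gelatin outlet therefore soaks for longer, and even fresh capsules will reach only about 40% of the usual pressure. She might wrongly blame storage alone, which will do its own damage because the bench air is uncontrolled.

She should keep the acid's water and exclude the atmosphere's. That means blending undried monohydrate, filling and sealing in a glove box at 15–19% relative humidity, and heat-sealing the capsules in foil with that air inside. After three days at room temperature without desiccant, she can expect slower firing but a burst pressure close to that of fresh, undried capsules.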